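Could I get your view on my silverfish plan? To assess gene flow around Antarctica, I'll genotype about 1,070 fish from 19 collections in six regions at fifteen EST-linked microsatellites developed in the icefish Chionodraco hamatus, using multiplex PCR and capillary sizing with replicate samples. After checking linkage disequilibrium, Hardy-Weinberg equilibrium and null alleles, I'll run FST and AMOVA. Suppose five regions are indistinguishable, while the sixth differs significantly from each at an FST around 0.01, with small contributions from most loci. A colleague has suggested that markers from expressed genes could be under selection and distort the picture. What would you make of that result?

Your colleague's mechanism is possible, since a repeat in an expressed gene can be selected or hitchhike with a nearby variant. However, local adaptation would usually produce one or two conspicuous loci, whereas you describe small contributions from most. For selection to explain that, many unlinked genes would have to respond in the same region. Likewise, balancing selection would have to act across most of the panel to hide strong structure among the other five. Both are unlikely, and an outlier scan with leave-one-locus-out estimates should answer the objection.

Icefish primers could mismatch silverfish templates and cause null alleles, especially in poorly preserved tissue. But coding-associated flanks tend to be conserved, and dropout sufficient to separate one region at most loci should produce heterozygote deficits that your checks would reveal.

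The handling step that could affect many loci together is sizing. Dye labels, polymer, size standard and run conditions affect apparent fragment length, and incomplete A-addition can shift peaks by a base. To mimic your result, these would have to alter allele binning specifically for the sixth region. That is unlikely if your replicates agree across runs and regions are mixed across plates, and it would tend to show as displaced allele ladders.

I would read the result as weak but real differentiation of the sixth region, most likely from reduced exchange with the rest. An FST of 0.01 is credible for an abundant marine fish with drifting larvae, and your sample should be able to detect it. The other five are consistent with substantial gene flow, although large populations drift so slowly that genetic similarity need not mean they are demographically one stock. I would go ahead, then see whether the distinct region corresponds to a break in the shelf currents.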